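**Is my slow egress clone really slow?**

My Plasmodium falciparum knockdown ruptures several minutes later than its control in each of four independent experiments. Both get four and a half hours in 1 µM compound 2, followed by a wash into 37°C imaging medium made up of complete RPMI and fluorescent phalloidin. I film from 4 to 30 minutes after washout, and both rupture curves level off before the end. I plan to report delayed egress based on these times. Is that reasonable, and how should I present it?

That is reasonable. The thing I look for in these experiments is E64, which people add to hold porated cells intact for scoring. It can also slow the steps before host rupture, so that vacuole rupture and poration take around twice as long and differences between lines may shrink. Such experiments need their timing repeated without it. Your medium is just complete RPMI and phalloidin, so you can read your times at face value.

You have also matched the arrest and recorded until both curves flattened. I would do the ordinary analysis:

1. Set washout as zero for every movie, and follow all the schizonts in each field.
2. Mark vacuole rupture at the frame where DIC contrast suddenly drops and the merozoites become more distinct and mobile.
3. Mark phalloidin entry and host rupture. They are normally seconds apart, so if your frames cannot separate them, give host rupture as the latest time at which poration could have occurred.
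4. Enter cells already ruptured in the opening frame as having done so at or before 4 minutes. Leaving them out would make your faster control look slower.
5. Show cumulative rupture curves, including the proportion that never ruptured during filming, so that readers can distinguish delay from failure.
6. Calculate the knockdown-minus-control difference in median time for each experiment. Report the average and its confidence interval, using the four experiments as replicates.
7. Verify any odd egress morphology in schizonts that have never seen a PKG inhibitor.

Should you later ask whether the phenotype needs cysteine protease activity, add E64 as its own arm. Its effect on timing is not consistent across labs, so check it by comparing your knockdown's lag with and without the drug. You do not need that arm to report the delay you have now.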